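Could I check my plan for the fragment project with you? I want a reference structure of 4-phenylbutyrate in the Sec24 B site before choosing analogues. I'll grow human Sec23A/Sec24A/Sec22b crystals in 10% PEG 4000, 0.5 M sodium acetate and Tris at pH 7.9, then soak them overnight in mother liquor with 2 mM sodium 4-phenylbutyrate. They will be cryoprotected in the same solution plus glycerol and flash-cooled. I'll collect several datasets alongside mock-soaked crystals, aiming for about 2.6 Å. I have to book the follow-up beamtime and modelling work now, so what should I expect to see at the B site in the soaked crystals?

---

I would start with what holds this ligand in place. The Sec24 B site recognises acidic export signals, including terminal carboxylates, through a basic pocket containing arginines. Phenylbutyrate should mimic such a signal, with its carboxylate as the anchor and its phenyl ring adding hydrophobic contact. That makes binding plausible, but probably weak.

Overnight should be ample for so small a molecule to diffuse in, provided the site is accessible in the lattice. Keeping it in the cryoprotectant prevents washout, and 2.6 Å should reveal a well occupied phenyl ring. At pH 7.9 the ligand will be ionised and soluble, so none of those points troubles me much.

The mother liquor does. It contains 0.5 M acetate, a 250-fold excess of a small carboxylate offering the same anchor. Even if acetate bound with a dissociation constant as weak as 50 mM, it would weaken apparent phenylbutyrate binding about elevenfold. For an illustrative ligand constant of 1 mM, occupancy would drop from about two thirds to about 15%. The high ionic strength would further weaken the electrostatic attraction.

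This also means that your mock-soaked crystals may not have an empty site. Acetate could sit exactly where the ligand's carboxylate belongs, cancelling that part of the difference map. A small blob beside the arginines could then be overinterpreted as phenylbutyrate, or a flat difference map mistaken for an inability to bind.

As written, I expect similar acetate-sized density in both sets, with little or no convincing phenyl ring. I consider that more likely than not, though I don't know the two affinities. Before soaking, step both sets into an acetate-free PEG stabiliser, using enough sodium chloride to preserve diffraction, and raise phenylbutyrate through a series of roughly 10 to 50 mM, keeping those conditions during cryoprotection. Book the first beamtime as a soak screen, and hold the analogue modelling until you see density for the ring.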